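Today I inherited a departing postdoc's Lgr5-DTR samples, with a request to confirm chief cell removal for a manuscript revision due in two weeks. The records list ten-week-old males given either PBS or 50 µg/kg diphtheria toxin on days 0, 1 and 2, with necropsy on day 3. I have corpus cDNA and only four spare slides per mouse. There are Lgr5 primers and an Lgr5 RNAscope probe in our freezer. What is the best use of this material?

Most people would run the Lgr5 primers, then spend slides on RNAscope when nothing changed. I could exhaust my sections that way and still have no answer. At this harvest point, an almost emptied chief cell compartment can coexist with control-level Lgr5. The likely explanation is that Rspo3 turns the gene up in surviving gland and isthmus cells, affecting both assays.

My first slide goes to gastric intrinsic factor (GIF), GSII and Ki67. I'll count GIF+ cells along full-length vertical glands in comparable corpus areas, keeping a separate column for GSII double positives. Dividing each mouse's per-gland count by the PBS average and subtracting from one gives depletion. I'm looking for nearly complete basal loss, with 80–90% as an unvalidated working threshold, and extra Ki67 nearby.

The second slide goes to H&E, to establish that the cells themselves have disappeared. Two stay in reserve.

The cDNA can show whether Gif fell and Rspo3 rose. Since findings on Lgr5 compensation are few and conflicting, I'll run Lgr5 too and check it against my counts.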